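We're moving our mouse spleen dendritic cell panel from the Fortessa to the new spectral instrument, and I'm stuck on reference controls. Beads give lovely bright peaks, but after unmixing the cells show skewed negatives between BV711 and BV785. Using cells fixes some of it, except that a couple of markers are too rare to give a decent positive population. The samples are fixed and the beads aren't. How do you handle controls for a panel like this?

I'd use a mixture: fixed cells for every marker that gives a good positive population, and beads put through the same fixation for the rare ones. Your skew is most likely a spectral mismatch, since both binding to beads and fixation can alter a tandem's emission. The improvement with cells supports that.

Remake BV711 and BV785 first. Use the same antibody vials, fixative, timing and storage as the samples, with positives at least as bright as in the full stain. Each control needs a matching negative, so pair beads with identically treated beads, and cells with cells of similar autofluorescence. Unstained lymphocytes are a poor negative for myeloid positives.

For rare markers, collect enough events to get at least several hundred positives, or stain a dendritic cell enrichment or Flt3L culture. Otherwise use the fixed beads, trying another brand if they still misbehave. An abundant marker such as CD4 in the same fluorochrome works for non-tandem dyes, but avoid that substitution for BV711 and BV785, whose spectra vary between conjugates and lots.

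To find what remains, unmix your single-stained cells and plot the two dyes against each other. If the positives lean off axis, that reference is still wrong. If single stains look right but the full mix skews, suspect interactions between Brilliant dyes, and add Brilliant Stain Buffer before combining the antibodies. Keep it off the beads unless you've checked compatibility. If unstained cells also skew, try autofluorescence extraction using identically digested and fixed spleen, with a separate signature for red pulp macrophages if your software allows it.

A symmetrical fan around zero is spreading error, which better controls won't remove. In that case, titrate down the brighter reagent or move one marker to another dye, particularly if the two are coexpressed. I'd avoid editing the matrix by hand. Once the references work, save them and run a fluorescence-minus-one control for each rare marker to place your gates.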